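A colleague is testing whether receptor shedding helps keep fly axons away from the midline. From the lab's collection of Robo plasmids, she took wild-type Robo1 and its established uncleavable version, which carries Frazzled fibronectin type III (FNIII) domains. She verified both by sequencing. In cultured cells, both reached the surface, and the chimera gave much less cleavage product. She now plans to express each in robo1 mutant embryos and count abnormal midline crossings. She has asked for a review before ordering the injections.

The plan is sound, and she should order the injections.

The question to ask about any such construct is whether its resistance to cleavage was established in the receptor being studied. Trouble arises when the design is borrowed for a relative. Placed in Robo3, the Frazzled domains leave cleavage unchanged in cultured cells and eliminate detectable binding to RPTP69d, a partner that increases the amount of Robo3 at the surface. Weak rescue could then be blamed on a shedding block that never existed. A Robo3 project would have to locate the cut first, then screen small mutations for both resistance and partner binding.

Her receptor is Robo1. She is using the swap in the protein for which it was developed, and her blot agrees with its known behavior. The difficulty with Robo3 does not undermine this design, so she has no reason to map the site or build a new mutant series.

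She can proceed in the ordinary way.

1. Insert both transgenes at the same genomic landing site, with identical tags and regulatory sequences.
2. Cross each into the same robo1 mutant background and use the same neuronal driver.
3. Collect stage-matched embryos, including normal controls and mutants without a rescue transgene.
4. Stain for the tag to confirm comparable expression and localization on axons.
5. Label the longitudinal tracts and score them blind to genotype. For each embryo, divide the number of segments with abnormal crossings by the number examined.
6. Confirm that the wild-type transgene rescues, then compare the chimera with it, treating each embryo as one observation.

Comparable expression matters most here, because a poorly expressed transgene can fail whatever its design. If the chimera is present on axons at normal levels but rescues poorly, the result supports a role for Robo1 cleavage in midline repulsion.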